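If you studied memory, you would naturally assume that someone who calls an altered photograph "new" has spotted the alteration. But a person who cannot recall the original says exactly the same thing. Count those answers as successes, and forgettable pictures earn undeserved credit. Any score with two routes to a high value can flatter a group in this way.

Now let's take a question from genetics.

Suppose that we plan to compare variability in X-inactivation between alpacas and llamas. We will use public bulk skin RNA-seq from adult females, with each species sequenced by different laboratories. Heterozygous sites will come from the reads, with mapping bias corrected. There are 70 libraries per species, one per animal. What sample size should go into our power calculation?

Before counting animals, ask how each could get a high score. Unequal use of the two X chromosomes is our spotted alteration. A library with uneven alleles everywhere is our forgotten photograph, giving the same answer for another reason. Such libraries turn up in other livestock, and nobody is sure why. If either collection contains more of them, that species could look more variable, and extra replicates from the same source wouldn't help.

So even a beautifully consistent X imbalance doesn't prove skew. Run your exact pipeline on two autosomes of about the X's size in every library. Since these are different species, verify the usual folded baseline of 0.50 to 0.60. Throw out any library that reaches 0.60 on either autosome, and base your power calculation on the number left.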